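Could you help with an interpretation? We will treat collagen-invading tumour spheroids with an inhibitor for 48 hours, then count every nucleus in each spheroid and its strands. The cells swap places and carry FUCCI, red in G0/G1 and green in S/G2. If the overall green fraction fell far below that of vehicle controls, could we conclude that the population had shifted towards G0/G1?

Your colour lumps two phases together, which can erase a pattern when they vary oppositely. In strands, cells may replicate behind and slip forward in G2, so green can hide leaders that divide often despite little EdU labelling. Labs differ on this, and anyone mapping divisions should check G2/S by position.

That error, though, needs a comparison between places, and you are counting every nucleus. A G2 cell that moves to the tip remains one green cell in the same total.

So yes, you could. Calculate green over total nuclei per spheroid, compare with vehicle across independent experiments, and report the shift towards G0/G1.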